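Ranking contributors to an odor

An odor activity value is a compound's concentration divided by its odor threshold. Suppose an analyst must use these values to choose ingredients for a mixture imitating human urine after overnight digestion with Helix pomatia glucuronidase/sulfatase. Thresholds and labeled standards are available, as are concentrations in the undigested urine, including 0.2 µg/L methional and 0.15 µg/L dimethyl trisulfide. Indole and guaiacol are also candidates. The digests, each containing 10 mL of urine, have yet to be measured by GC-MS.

The ranking depends on measuring every candidate within its calibrated range in the digest. It is natural to expect increases only from compounds with a conjugation site, but digestion also raises methional about elevenfold and dimethyl trisulfide about sixteenfold. Carrying over their undigested concentrations would understate their odor activity by an order of magnitude. Sizing their standards from those concentrations would leave the ranking dependent on extrapolation.

Each standard is therefore calculated as undigested concentration × urine volume × empirical treatment factor. Here this gives about 22 ng for methional and 24 ng for the trisulfide. Indole and guaiacol require factors of roughly 600. The standards are added after digestion, and calibration covers analyte-to-standard ratios between 1:5 and 5:1.

These factors are tentative and apply to healthy adults' urine held for 15 hours at pH 5 and 37 °C. The analyst should test a few individual digests, bring each ratio near unity, and repeat any measurement outside the range. Only the resulting measured concentrations should be divided by thresholds and used to formulate the mixture.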